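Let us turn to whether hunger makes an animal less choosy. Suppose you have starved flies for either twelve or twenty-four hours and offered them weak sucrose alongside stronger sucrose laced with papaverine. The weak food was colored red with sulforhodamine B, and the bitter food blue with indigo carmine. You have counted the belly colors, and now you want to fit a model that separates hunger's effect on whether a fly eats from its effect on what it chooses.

Both halves of your model assume that a meal leaves a visible mark. Papaverine, however, can make indigo carmine fade from view. A fly that ate only bitter food may enter your table as unfed, and one that ate both may enter as red. You would infer too little feeding and too much avoidance, and you could miss the very acceptance that hunger produces.

Could a dye swap save you? It would only halve the error. Could you model the loss? It has only been described qualitatively, although you can look for it by leaving blue food, with and without papaverine, for the whole storage and feeding period.

So you repeat the experiment. On every test plate, papaverine gets sulforhodamine B at 0.5 mg/mL, and plain sucrose gets indigo carmine at 0.25 mg/mL. Alternate positions, and measure dye preference at both hunger levels with identical sucrose in the two colors. Participation is colored flies over all flies. Choice, on plates reaching 50% participation, is red minus blue, divided by all colored flies, including purple. Those numbers go into your model.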